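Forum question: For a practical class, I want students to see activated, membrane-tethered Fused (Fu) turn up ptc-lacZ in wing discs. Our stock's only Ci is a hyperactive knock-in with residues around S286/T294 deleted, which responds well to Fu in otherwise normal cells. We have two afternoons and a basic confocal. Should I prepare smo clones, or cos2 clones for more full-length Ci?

Best answer: The second option assumes that lifting a brake leaves the accelerator working as before. When the protein being controlled is itself altered, that can fail, because it may depend on its regulator in ways the normal protein doesn't.

Your Ci has lost Fu sites, and Cos2 is the brake. Students could see bright control clones and dimmer Fu clones, and leave believing that Fu normally represses the pathway.

Fu does strongly stimulate intact Ci without Cos2. Variants missing a site cluster, hyperactive ones included, get no boost there and are often inhibited, for reasons still unknown. Prepare the smo clones, which keep Cos2. Give each group anterior clones with and without activated Fu, imaged at identical settings, and have them normalise to the anterior-posterior border of wild-type discs stained in the same batch.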